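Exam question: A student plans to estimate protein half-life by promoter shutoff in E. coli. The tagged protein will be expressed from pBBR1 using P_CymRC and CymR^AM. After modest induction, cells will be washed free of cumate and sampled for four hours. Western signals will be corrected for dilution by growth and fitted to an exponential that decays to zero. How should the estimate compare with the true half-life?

Model answer: Growth would ordinarily be suspected of mimicking degradation, but the student corrects for it.

The untested assumption is that withdrawing the signal from a sensitised regulator stops production. Mutations that increase responsiveness can also weaken the off state, including mutations outside the DNA-binding domain. Whenever synthesis continues during a decay measurement, new molecules replace some of those lost.

Here CymR^AM permits continued synthesis of the tagged protein, so the signal will fall too slowly for a simple decay to zero. The fit will overestimate the half-life, particularly after modest induction, and an unstable protein could be judged fairly stable. The size of the error cannot be predicted.

The evolved residues are a correctable source of this error. On pBBR1 in E. coli, S110G and A171V raise basal expression and narrow the cumate titration range. The student should restore Ser110 and Ala171, keeping P_CymRC and the codon-optimized repressor gene, to obtain the tightest tested circuit. Because that version still leaks a little, a never-induced culture should be blotted alongside, and any residual synthesis included in the fit.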